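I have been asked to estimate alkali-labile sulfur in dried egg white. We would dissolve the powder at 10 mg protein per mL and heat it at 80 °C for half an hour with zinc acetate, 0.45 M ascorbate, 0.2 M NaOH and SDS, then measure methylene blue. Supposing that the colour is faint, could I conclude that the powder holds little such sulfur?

I would be judging the sample in just one medium, dominated by an auxiliary reagent. Sheer abundance can turn such a reagent into an inhibitor. Mass spectrometrists meet this when their ammonium acetate buffer gives clean spectra but slows the enzymatic building of iron-sulfur clusters, perhaps by competing for iron or an enzyme site.

Here the candidate is ascorbate, which strongly suppresses the yield from serum albumin in NaOH at 80 °C. With the mechanism unknown, I can only suspect this for egg white, but faint colour might describe my mixture more than my powder. Comparing 0.45 M, 0.09 M and no ascorbate, at matched pH and salt strength, should settle it.

Since alkaline release needs no reducing agent, my working assay will have none. I will heat 0.5 mg protein with about 0.2 M trisodium phosphate, which is steadier than NaOH, 0.12 M SDS and 40 mM zinc. I will start at 45 minutes and 95 °C, confirm the plateau, and check recovery of a serum albumin spike.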